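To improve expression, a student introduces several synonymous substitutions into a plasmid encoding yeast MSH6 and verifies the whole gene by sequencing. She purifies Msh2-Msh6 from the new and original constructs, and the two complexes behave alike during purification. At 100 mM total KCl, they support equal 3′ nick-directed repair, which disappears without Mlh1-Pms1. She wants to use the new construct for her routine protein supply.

Question 1: When can equal repair at this salt concentration be deceptive?

Answer: An amino acid change can weaken endonuclease activation in a way that shows only at higher salt. Such mutants need matched repair and nicking tests at more than one concentration.

Question 2: Does that concern apply to her construct?

Answer: It does not. Synonymous substitutions leave the protein sequence unchanged, so she is comparing two wild-type preparations.

Question 3: How should she proceed?

Answer: She should confirm that background-subtracted repair agrees across replicates in her normal buffer, then adopt the construct.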